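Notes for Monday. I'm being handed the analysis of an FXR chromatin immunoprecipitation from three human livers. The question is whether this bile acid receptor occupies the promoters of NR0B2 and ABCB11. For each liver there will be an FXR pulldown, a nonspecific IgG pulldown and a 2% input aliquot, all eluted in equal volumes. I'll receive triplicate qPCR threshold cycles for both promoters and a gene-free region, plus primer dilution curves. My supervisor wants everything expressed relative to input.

Human liver, FXR and input together remind me of a sequencing problem. In one ChIP-seq dataset from that tissue and factor, the peak caller MACS2 finds about eight times more peaks with input than without it at a 0.05 cutoff. For a genome-wide list, I would call both ways and look for the binding motif in the added peaks.

But my measurements will be threshold cycles at three regions chosen beforehand. No program will search the genome for sites, so the input cannot add any. It simply tells me how much of each region went into the pulldown. The normal calculation applies.

1. I'll review the melt curves, technical replicates and dilution curves as I would for any qPCR. The formula assumes that the product approximately doubles each cycle.
2. I'll average the technical threshold cycles, or Ct values, for each sample and primer pair. Those wells measure pipetting consistency, while the livers are my biological replicates.
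3. I'll adjust the input to represent all the chromatin in one pulldown. A 2% aliquot is one fiftieth, so adjusted input Ct = measured input Ct − log2(50), which means subtracting 5.64 cycles. Equal elution volumes leave nothing further to correct when equal volumes are loaded.
4. I'll calculate percent input = 100 × 2^(adjusted input Ct − pulldown Ct), separately for FXR and IgG at every region.
5. I'll compare FXR recovery at each promoter with IgG recovery there, and with FXR recovery at the gene-free region. The first comparison accounts for nonspecific capture, and the second shows whether enrichment is particular to the promoter.
6. I'll plot each liver separately, so that differences between donors remain visible, and report occupancy where recovery consistently exceeds both references.

I'll build the percent-input spreadsheet just as my supervisor asked.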